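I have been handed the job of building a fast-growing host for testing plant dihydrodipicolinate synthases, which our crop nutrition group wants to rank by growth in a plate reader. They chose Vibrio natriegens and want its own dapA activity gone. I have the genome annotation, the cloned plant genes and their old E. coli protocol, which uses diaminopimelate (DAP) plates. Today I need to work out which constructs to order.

I should order a curable helper expressing a working dapA and install it before removing the last native copy. First I'll check the annotation for isozymes. Losing this activity stops DAP synthesis, and V. natriegens apparently cannot make do with supplied DAP, possibly for lack of import. The E. coli protocol would probably give me nothing.

Each plant construct will then go in before the helper comes out. I'm extrapolating from other steps in the pathway, so I'll also attempt the deletion with empty vector on DAP as a check.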